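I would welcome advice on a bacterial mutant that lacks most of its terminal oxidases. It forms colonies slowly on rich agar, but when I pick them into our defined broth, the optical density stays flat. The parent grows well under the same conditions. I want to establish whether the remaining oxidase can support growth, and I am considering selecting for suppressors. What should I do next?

Picking straight from rich plates is standard, but it changes nutrition and format together, so a capable mutant may look defective. Before seeking suppressors, solidify your fully supplemented broth with about 1.5% agar and restreak mutant and parent on it once. Then inoculate broth at equal density from both kinds of plate. Growth only from defined agar implicates the previous medium, while failure from both suggests a real defect in that broth. Sequence any recovered culture against its starting stock. This passage works for Bordetella bronchiseptica retaining only Cta1, but in your organism it remains something to test.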